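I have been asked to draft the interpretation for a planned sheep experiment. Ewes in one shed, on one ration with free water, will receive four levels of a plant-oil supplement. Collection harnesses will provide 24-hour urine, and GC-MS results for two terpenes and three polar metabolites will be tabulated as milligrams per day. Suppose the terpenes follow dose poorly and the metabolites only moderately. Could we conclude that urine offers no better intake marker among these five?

That verdict would rest on a processed value, on the assumption that processing can only improve it. But compensating for a variable means importing the mistakes made in measuring it. If the original reading hardly depended on that variable, the compensation also imposes fluctuations that were never there.

Milligrams per day is concentration times harness volume. A common ration and full-day sampling probably damp differences in dilution, and harnesses can leak. The terpenes are lipophilic, so their concentrations may barely change with flow. Our table could understate how well they reflect intake, and we would abandon them because of our own arithmetic.

I know that in uniformly housed rats, amounts can fit dose worse for most of a mixed panel, and even polar metabolites benefit marginally if at all. I can only suspect the same in ewes, so the draft will make any negative conclusion conditional on examining concentration.

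I will first plot volume against dose. Using detected values, I will then remove group means from log concentration and log volume and regress one set of residuals on the other, with volume as predictor. A slope above −0.5 would mean that multiplying adds log-scale scatter. Finally, I will bootstrap ewes within groups for the R² difference, and judge each compound on concentration unless amount clearly wins.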